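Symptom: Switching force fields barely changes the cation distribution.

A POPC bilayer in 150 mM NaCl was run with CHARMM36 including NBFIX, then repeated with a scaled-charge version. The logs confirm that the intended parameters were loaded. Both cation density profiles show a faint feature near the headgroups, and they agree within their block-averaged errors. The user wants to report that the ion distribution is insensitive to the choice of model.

Likely cause: The models really do behave alike for this salt.

What to consider: Matching profiles can hide a large binding difference when the cation is calcium. On phosphatidylcholine, NBFIX discourages calcium from touching lipid oxygens while allowing it to remain, hydrated, at about the same depth. Comparing those models requires counting ions within 0.325 nm of phosphate or carbonyl oxygens, per lipid, against bulk concentration.

The only cation in this system is sodium. It associates weakly with phosphatidylcholine and differs little between these models, so there is no reason to suspect a large difference behind the overlap. The logs have already ruled out running the same parameters twice.

Action: Keep the ordinary profile comparison. Center both trajectories on the bilayer, use identical bins, and plot the number densities with their error bands. Give the plateau concentrations in the caption, and state that the sodium distributions agree within sampling uncertainty. No rerun or further analysis is needed for that claim. Revisit the comparison if calcium is later added to the buffer.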